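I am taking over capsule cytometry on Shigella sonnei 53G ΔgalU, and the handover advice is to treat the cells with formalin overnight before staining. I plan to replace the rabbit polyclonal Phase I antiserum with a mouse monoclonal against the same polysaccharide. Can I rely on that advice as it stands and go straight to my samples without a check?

No, because I am changing the antibody. With the rabbit serum, the matter is settled for this strain: fixed cells are bright, binding is specific, and live cells are much dimmer and less consistent. But the polymer has free amino groups that formaldehyde can modify. A monoclonal depends on one epitope, and the serum's success does not tell me whether that one survives.

Going back to live staining would be no answer, since a weak signal there would not show that capsule was missing. Fixing at the end would not help either.

So I will collect cells at OD600 0.5, bring them to 2 × 10^7 CFU/mL in PBS with 0.5% formalin, and rock them overnight at room temperature before washing. I will stain one portion with the monoclonal and another with the serum at 1:5000, including polymer-negative cells and secondary-only tubes for each. If the monoclonal gives a clear, specific signal, I will adopt it. If only the serum does, I will keep the overnight fixation and stay with the serum.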